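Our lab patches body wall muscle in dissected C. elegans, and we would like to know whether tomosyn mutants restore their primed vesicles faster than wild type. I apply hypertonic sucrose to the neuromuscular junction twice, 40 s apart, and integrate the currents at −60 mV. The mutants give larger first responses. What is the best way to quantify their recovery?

Measure access resistance about 100 ms before each application, dividing a 5 mV hyperpolarizing step by its peak capacitive current. Sucrose itself may increase this resistance, weakening the second current so that replenishment appears slower. An approximate doubling is possible in cultured neurons, but the evidence is slim, and your measurements must settle it for worms.

Give both resistances for each strain, and interpret the charge ratio as relative recovery between strains, without equating it to the fraction restored. Even matching resistance increases will not cancel fully, since larger mutant currents lose more driving force.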